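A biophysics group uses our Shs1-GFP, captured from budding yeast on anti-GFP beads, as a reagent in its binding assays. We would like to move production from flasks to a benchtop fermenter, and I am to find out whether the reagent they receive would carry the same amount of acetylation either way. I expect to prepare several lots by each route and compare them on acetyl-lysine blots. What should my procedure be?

Seeing Shs1-GFP and an acetyl-lysine blot in the same request makes me pause, because a C-terminal tag leaves Shs1 with much less signal than the untagged protein has. When the aim is to learn about native Shs1, the answer is to tag Cdc11 and read the untagged band that comes down with it.

But this group uses the fusion, and the fusion as it comes off our beads is what I have been asked to compare. Whether GFP alters acetylation or changes which molecules are captured, the outcome is part of their reagent. A preparation of untagged Shs1 would describe material they never receive. The ordinary direct pulldown is the right one.

I will grow the production strain in flasks and in the fermenter, making three independent lots by each route and harvesting at our usual density. A culture lacking Shs1 will go through the same handling so that I can confirm the band.

I will lyse all the samples in the cold and capture Shs1-GFP with a single batch of beads. The washes and elution will follow our production protocol exactly, since changing them might change the material under test.

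Next I will run matched portions on 7.5% gels, placing flask and fermenter lots side by side. One gel will be blotted for acetyl-lysine and the other silver-stained. I expect a faint blot signal, so I will load that gel generously and include a dilution series on both to stay within the usable range.

For each lot, I will divide the fusion's blot signal by its stained amount. If the two routes differ by more than the variation among flask lots, we will keep supplying flask material while we adjust the fermenter conditions. If they agree, I will approve the move on this criterion.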